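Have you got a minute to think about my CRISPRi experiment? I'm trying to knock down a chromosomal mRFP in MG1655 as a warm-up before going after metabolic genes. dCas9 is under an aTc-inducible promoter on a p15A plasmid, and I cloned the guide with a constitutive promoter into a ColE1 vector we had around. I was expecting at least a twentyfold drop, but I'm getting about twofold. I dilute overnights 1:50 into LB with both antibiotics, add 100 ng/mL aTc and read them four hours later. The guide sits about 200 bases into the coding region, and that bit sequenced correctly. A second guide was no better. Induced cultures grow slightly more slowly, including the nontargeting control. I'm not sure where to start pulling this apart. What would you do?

My first suspect is guide orientation, followed by leftover mRFP. The slower growth suggests dCas9 is being made, so I wouldn't start by adding more aTc.

1. Check which strand both guides bind. Within a gene, strong repression requires pairing with the coding (nontemplate) strand, so your spacer should be the reverse complement of the mRNA. If it reads the same as the mRNA, twofold is about what you'd expect. In that case, order two correctly oriented guides within the first 100 bases or so, each beside a valid PAM.

2. Give the old protein time to dilute out. mRFP is stable, and protein from the overnight keeps maturing while dCas9 builds up. Include aTc in the overnight, dilute 1:1,000 into fresh medium with aTc, and read at an OD600 of about 0.4. Keep the aTc out of the light.

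3. Subtract the background. A single chromosomal copy can be dim enough for background to hide a good knockdown. Wash the cells into PBS, subtract plain MG1655 at matched density, and compare fluorescence per OD against the induced nontargeting control.

4. Sequence both plasmids in full. A correct spacer doesn't rule out a damaged scaffold, a missing terminator or extra bases between the transcription start and the spacer, any of which could affect both guides. Rebuild in an established guide vector if you find one. Also check that your borrowed vector doesn't share a resistance marker with the dCas9 plasmid.

Check the strands today, then test the longer induction and background correction together, with and without aTc. If repression improves with more generations, it was carryover. If it stays at twofold and the plasmids are right, try a published mRFP guide from Qi and colleagues (2013), after confirming it matches your gene. Should that fail too, replace the dCas9 plasmid.

Once it works, titrate aTc from 1 to 100 ng/mL and use the lowest effective dose, since the growth penalty will complicate your metabolic experiments.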